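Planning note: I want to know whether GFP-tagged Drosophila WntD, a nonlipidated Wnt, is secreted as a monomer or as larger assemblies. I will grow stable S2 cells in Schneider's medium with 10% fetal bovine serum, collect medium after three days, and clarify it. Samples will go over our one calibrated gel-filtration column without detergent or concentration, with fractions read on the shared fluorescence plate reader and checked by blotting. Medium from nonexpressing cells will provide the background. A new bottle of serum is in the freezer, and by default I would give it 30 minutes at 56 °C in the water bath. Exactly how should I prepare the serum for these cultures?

The serum stays with the secreted protein from culture through to the column, so the question is whether its preparation could alter the apparent size of WntD. The most obvious concern is carrier binding. Conventional Wnts associate with serum afamin and lipoproteins through their lipid group, and heating might plausibly alter those partners. WntD lacks that lipid, so this mechanism gives no reason to change the treatment. Other serum interactions remain possible, but nothing stated suggests that heated or unheated serum would be preferable.

Heating can also aggregate some serum protein. Clarification removes the larger precipitates, while smaller aggregates may scatter light near the void volume. These, along with serum autofluorescence, will also appear in the medium from nonexpressing cells, and blotting will show whether a peak actually contains the fusion. WntD itself is never heated, since the serum is treated before it meets the cells.

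During three days in culture, proteases could release GFP and create a late fluorescent peak resembling a small species. The blot distinguishes free GFP from the full-length fusion, so this is already covered. Omitting concentration and detergent also avoids two common ways of creating or disrupting assemblies. Meanwhile, S2 cells are routinely grown in heat-inactivated serum, so the default suits the cultures.

Serum preparation therefore poses little risk to this measurement, and the usual procedure should go ahead. Thaw the bottle at 4 °C, bring it to room temperature and mix gently. Place it in the 56 °C bath with the water at the level of the serum, and hold it for 30 minutes once the contents reach temperature, swirling occasionally. Cool it on ice, aliquot aseptically and store at −20 °C. Add it at 10% to the Schneider's medium for both the expressing and background cultures.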